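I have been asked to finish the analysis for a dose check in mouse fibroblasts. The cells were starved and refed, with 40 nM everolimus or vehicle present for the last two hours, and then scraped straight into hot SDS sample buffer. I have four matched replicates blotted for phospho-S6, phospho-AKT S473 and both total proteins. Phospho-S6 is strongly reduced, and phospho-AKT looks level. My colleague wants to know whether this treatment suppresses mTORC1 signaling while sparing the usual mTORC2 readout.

Is there any reason to hesitate over the standard reading? There would be if I were using steady phospho-AKT to predict how much Rictor comes down with mTOR. A short everolimus exposure can reduce recovery of both Rictor and Raptor in an immunoprecipitate while S473 stays put, because that assay depends on complexes holding together through extraction.

These cells went directly into hot SDS, though. Nothing was precipitated, and none of my bands depends on two proteins remaining attached. The question concerns phosphorylation, and that is what was measured, so I can use the ordinary analysis.

I will check that the exposures are unsaturated, divide phospho-S6 by total S6 and phospho-AKT by total AKT, and express each drug value relative to its matched vehicle. Then I will plot the four replicates with a confidence interval for each effect. If the numbers match what I see by eye, I will report that the treatment suppressed mTORC1 signaling with no detectable change in AKT S473 phosphorylation. No further experiment is needed to answer my colleague.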